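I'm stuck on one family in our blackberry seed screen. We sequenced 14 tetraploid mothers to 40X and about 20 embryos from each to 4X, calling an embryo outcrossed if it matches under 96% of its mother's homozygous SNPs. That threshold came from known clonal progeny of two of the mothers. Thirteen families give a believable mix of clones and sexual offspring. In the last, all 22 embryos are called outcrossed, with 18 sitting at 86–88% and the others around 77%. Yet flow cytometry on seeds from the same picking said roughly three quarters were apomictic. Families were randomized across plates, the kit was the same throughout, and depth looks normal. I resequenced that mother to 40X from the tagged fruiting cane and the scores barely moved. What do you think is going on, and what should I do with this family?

Most likely the 18 are clones and the borrowed 96% threshold doesn't fit this mother. Their tight cluster suggests a single genotype, and 18 of 22 fits the cytometry. The four near 77% would be sexual offspring. At low coverage, some genotypes mismatch even their own DNA enough to mimic outcrossing, despite identical ploidy, depth and kit. Whether yours does needs testing, and another 40X run can't show it.

Alternatively, they are clones of another plant. Blackberry canes intertwine, so the fruit could have come from a related neighbour, or the bag could have been mislabelled. A periclinal chimera ranks well behind, since ordinary somatic mutations are far too few to explain this gap.

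I'd work in this order:

1. Make two or three libraries from her DNA exactly as for the embryos, sequence to 4X and score them against her 40X calls. Downsampling won't do, as it misses variation between libraries. If they also score 86 to 88%, the 18 show no evidence of foreign alleles. If they pass 96%, suspect another plant.

2. Compare the 18 with one another using genotype likelihoods, with her replicates as your benchmark. If they are equally similar, you have a clonal family. If they differ like siblings, check that cytometry used the same seed lot.

3. If her replicates pass, pool the 18 into a roughly 72X consensus and compare it with all 14 mothers. A match elsewhere points to a label error. Rescore all 22 against it, leaving each embryo out of its own reference.

4. Inspect the discordant sites. Differences across the genome at normal tetraploid allele fractions mean another genotype. Clusters in repeats or at abnormal depth suggest mapping artefacts to mask. Foreign alleles at low, variable fractions suggest library errors or contamination, including endosperm carryover.

5. If the source is still unclear, sample neighbouring canes and any leftover pulp or seed coats. Those fruit tissues are maternal, so they identify the plant that actually bore the seed.

Leave the family unclassified for now. If her replicates score low, set her own cutoff from them, allowing for real clones scoring slightly lower. Check her heterozygous sites the same way, since selfed embryos also lack foreign alleles. If the 18 pass both, report about 82% apomixis, noting the separate cutoff or inferred mother, and check that your conclusions hold without this family.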